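A proteomics database search is supposed to match spectra to the peptides in a digest. I've been reading that it customarily allows two uncut sites per peptide, whereas brief, hot digestion of bacterial extracts can leave many more. Those sequences are never scored, and the results can't reveal their absence.

My takeaway is that an entry rule made for ordinary cases leaves survivors that look deceptively ordinary.

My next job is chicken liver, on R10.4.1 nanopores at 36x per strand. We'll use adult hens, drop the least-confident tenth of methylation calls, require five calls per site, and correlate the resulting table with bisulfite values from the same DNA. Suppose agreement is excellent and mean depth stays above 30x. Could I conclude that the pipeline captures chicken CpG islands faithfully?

That correlation would include only sites admitted by the filter. Excluded CpGs, like the unscored peptides, get no chance to disagree, though here the obstacle is probably persistent ambiguity in the signal. I could be endorsing a pipeline that misses much of what we want.

In human DNA, these settings can remove about 10% of island sites, seemingly mostly unmethylated ones, while barely denting mean depth. For chicken that's only a suspicion, so I'll count. Holding the threshold constant across the genome, I'll find the fraction of sites in islands, promoters and GC bins that filtering takes from at least five calls to fewer. Then I'll compare bisulfite values at lost and retained sites, which should show whether the loss is skewed.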